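On agar without nutrients, thin fungal threads turn yellow as they approach a certain bacterium. On nutrient agar the fungus grows densely and barely colours, possibly because each cell receives too little of the bacterial signal. A fixed supply can seem ineffective when many takers divide it.

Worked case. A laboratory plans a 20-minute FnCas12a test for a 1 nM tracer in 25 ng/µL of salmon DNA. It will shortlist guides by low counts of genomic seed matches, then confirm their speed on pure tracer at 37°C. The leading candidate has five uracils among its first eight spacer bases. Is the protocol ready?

The enzyme, like the signal, will be divided among many takers, here genomic sites with a PAM and a seed match. Validation on pure tracer omits them, so real samples could read falsely negative at 20 minutes. Thinning this crowd would also dilute the tracer.

The protocol needs another step, because counting is insufficient. With the related AsCas12a in random DNA, equally frequent decoys tend to delay uracil-rich seeds severalfold and purine-rich, low-GC seeds least, by unproven mechanisms. For this enzyme and genome, that is only a suspicion. Add candidates with five or more purines, mostly adenines, in those eight positions. Test all in triplicate with and without salmon DNA, subtract no-target controls, and select the shortest time to half plateau in salmon DNA.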